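When you follow chlorophyll fluorescence in the same plants through days of cold, the measurement schedule is a possible stress in itself. Taking saturating-pulse measurements more often than hourly is reported to inhibit chilled Arabidopsis substantially, although this rests on a preliminary observation. If you choose the interval only from the kinetics you want to resolve, you risk mistaking an effect of measuring for an effect of cold.

The cause is unknown. It could be the pulses themselves, or any dark periods that accompany them. The size of the effect, the frequency at which it begins and the traits it alters are not established, so don't count on recognising it in your traces.

Start with hourly daytime measurements. This is a workable schedule for Arabidopsis over about a week of eight-hour days at 4 °C and 800 µmol photons m⁻² s⁻¹, though it isn't established as harmless.

1. Raise the light in stages. For plants grown at 100 µmol photons m⁻² s⁻¹, going to 500 and then 800 works. Acclimate them there for 24 hours at 21 °C, then record one warm baseline day before cooling.
2. Measure Fo and Fm daily before dawn, giving Fv/Fm = (Fm − Fo)/Fm.
3. Measure F′ and Fm′ hourly in the light. Calculate ΦPSII = (Fm′ − F′)/Fm′ and non-photochemical quenching, NPQ = Fm/Fm′ − 1.
4. If you need NPQ components, follow each measurement with two minutes of darkness and another pulse to obtain Fm″. Two minutes reportedly allows most fast relaxation, while longer darkness is reported to cause its own stress responses. Fast NPQ is Fm/Fm′ − Fm/Fm″, and slow NPQ is Fm/Fm″ − 1.

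Check your schedule against matched plants that get the same cold and light but are spared the daytime pulses and dark periods, comparing predawn Fv/Fm, final ΦPSII and growth. Run both groups at the same time, because ΦPSII and Fv/Fm shift between runs even in the same chamber.

The warning comes from Arabidopsis at low temperature. Whether it extends to warm plants, other species or different pulse settings is open, so run the check in those cases too.

Let the plants' tolerance set the interval. If the regularly measured plants do worse than the spared ones, first try a longer interval and retest. Measure more often than hourly only when that faster schedule shows no penalty in your own comparison.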